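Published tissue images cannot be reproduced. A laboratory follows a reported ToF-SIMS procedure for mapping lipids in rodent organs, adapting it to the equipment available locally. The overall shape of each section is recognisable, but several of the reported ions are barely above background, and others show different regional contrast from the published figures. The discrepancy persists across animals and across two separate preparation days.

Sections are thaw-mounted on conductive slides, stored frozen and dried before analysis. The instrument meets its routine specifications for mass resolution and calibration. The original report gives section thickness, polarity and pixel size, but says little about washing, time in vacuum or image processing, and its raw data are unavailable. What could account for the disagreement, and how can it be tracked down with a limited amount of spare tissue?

My best bet is a different primary ion beam, followed by differences in surface preparation. Passing calibration checks says little about lipid sensitivity. In order, I would consider these causes:

1. Beam species, energy and dose change how much is ejected and ionised, and which ions survive. Gas clusters give far more intact lipid than bismuth, so match the source and energy if possible and keep bismuth doses below 10¹² ions/cm². Gentler does not always mean more counts, though. In single-pass, positive ion images of dried brain, Ar/CO2 clusters can give less cholesterol (m/z 369.35) than C60 and leave grey matter nearly blank. C60 can miss it too on some setups, so recheck blank grey matter with water clusters, which aid ionisation.
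2. Cholesterol migrates to the surface during warm drying and time in vacuum, masking other lipids. Standardise the timing or analyse cold.
3. Salts alter adducts and regional suppression. Compare protonated, sodium and potassium forms, and try three 30 second washes in cold 150 mM ammonium formate.
4. Normalisation, colour scales or overlapping peaks can change apparent contrast. Compare raw and total ion normalised images with narrow mass windows.

Start by reprocessing existing data, which costs no tissue, and asking the authors about beam settings, washing and timing. Then use three adjacent sections. Image one immediately, again after several hours in vacuum, and after a light cluster sputter if available. Wash the second, and keep the third for an instrument like the original, comparing the same regions at matched dose and polarity.

Changes with time or sputtering implicate the surface layer, while recovery after washing implicates salt. Weak intact ions from a lipid standard spotted alongside point to the instrument. If disagreement remains, check with MALDI or regional LC-MS, since the published contrast could itself be an artefact.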